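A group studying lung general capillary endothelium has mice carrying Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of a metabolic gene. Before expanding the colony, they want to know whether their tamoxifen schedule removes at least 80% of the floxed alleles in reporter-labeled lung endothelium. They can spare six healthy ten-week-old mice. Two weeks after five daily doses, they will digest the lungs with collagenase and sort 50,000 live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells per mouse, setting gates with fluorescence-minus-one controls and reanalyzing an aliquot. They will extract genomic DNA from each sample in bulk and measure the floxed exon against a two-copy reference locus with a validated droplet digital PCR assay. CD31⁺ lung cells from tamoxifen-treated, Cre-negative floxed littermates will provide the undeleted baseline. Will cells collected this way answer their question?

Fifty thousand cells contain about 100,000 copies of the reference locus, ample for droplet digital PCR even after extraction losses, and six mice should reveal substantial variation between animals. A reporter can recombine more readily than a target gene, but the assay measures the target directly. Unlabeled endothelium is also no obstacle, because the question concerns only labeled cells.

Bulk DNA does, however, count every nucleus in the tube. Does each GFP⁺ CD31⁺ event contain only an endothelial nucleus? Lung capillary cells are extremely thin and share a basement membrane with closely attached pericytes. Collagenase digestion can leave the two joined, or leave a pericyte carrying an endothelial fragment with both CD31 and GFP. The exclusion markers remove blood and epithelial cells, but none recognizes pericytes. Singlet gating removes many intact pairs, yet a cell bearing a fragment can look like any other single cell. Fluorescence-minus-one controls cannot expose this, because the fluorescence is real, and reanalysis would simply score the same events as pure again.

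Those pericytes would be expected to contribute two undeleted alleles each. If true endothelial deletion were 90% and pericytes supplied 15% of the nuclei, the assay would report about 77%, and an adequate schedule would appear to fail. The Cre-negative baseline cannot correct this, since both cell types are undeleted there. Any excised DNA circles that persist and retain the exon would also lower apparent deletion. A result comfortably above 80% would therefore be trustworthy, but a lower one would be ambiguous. How much does that ambiguity matter for their decision? They need to know that deletion reaches a minimum before expanding the colony, and neither effect can make a poor schedule pass. The 15% figure was only an illustration. For a true 90% to read below 80%, more than one sorted nucleus in nine would have to be an undeleted contaminant that passed the singlet, CD31 and GFP gates together. Nothing stated suggests carryover on that scale, so it is a reason to read a narrow failure as borderline and gives no grounds for redesigning the sort.

The remaining issue is whether the endothelial cells are the intended ones. The group has defined its target as reporter-labeled lung endothelium, which is what the CD31⁺ GFP⁺ gate selects. Any labeled arterial or venous cells therefore belong in the sample alongside the capillary cells. The broader baseline population is also suitable, since every subtype starts with two copies of the exon.

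Cells collected this way will answer their question. They should proceed as planned, calculate each mouse's deletion as one minus its baseline-normalized exon ratio, and compare those values with 80%.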